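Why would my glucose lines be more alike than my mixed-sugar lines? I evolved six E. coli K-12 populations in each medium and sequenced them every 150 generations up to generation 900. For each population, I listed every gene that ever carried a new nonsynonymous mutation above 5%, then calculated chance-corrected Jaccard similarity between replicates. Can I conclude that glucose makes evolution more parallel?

Best answer: Not yet. Mutations seen at just one time point often add genes private to one replicate, lowering J = |A∩B| / |A∪B|. Brief spikes pass your cutoff, and chance correction cannot undo the dilution.

Before grouping by gene, keep mutations detected at two or more time points within a population. Calculate the treatment difference in mean J with and without this filter, permute population labels to test each, and report both. If the gap shrinks towards zero and the mixed-sugar lines lose more genes, fleeting mutations probably explain it.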